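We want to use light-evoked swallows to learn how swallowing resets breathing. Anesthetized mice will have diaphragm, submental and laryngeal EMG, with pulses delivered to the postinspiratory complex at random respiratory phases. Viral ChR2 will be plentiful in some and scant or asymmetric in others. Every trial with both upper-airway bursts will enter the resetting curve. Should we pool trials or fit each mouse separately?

Before the fitting, consider that you're treating an artificial trigger of varying completeness as though it always delivered the same event. An incompletely recruited motor network may activate its usual muscles without running its usual program, so changing the coverage can change what kind of event you get.

Your scantly transfected mice could thus contribute trials that aren't swallows, possibly because their pattern generator is never fully engaged. Whatever the light does to breathing in those trials would be credited to swallowing. Pooling would blend the two effects, and separate fits would pass them off as individual variation.

Sort the events first. Early evidence indicates that sparse, asymmetric expression can preserve both bursts while reversing their peaks, with activity bounded by the pulse and growing with its length. Interleave five durations from 40 to 200 ms, and check your criteria on each animal's water swallows. Admit trials to the swallow curve only if the submental peak leads and the pattern outlasts short pulses without lengthening with longer ones. Then fit each mouse separately, giving the larynx-first, pulse-following responses their own category and curve, distinct from ordinary laryngeal activation.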